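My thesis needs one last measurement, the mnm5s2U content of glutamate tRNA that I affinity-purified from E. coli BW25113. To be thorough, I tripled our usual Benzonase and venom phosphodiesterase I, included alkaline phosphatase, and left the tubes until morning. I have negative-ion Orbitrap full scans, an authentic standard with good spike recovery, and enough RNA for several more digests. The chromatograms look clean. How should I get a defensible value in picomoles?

Begin by finding out whether some of your modification is sitting at m/z 456.1. Heavy treatment with those three enzymes can liberate mnm5s2U partly as a product about 154 Da heavier, whose identity is unknown. Extra enzyme removes most of a stubborn dinucleotide, yet that same cleavage seems to generate this product. Your spike skipped release from the RNA, so it could be recovered perfectly while your answer comes out low.

I would work in this order.

1. Plot three traces from your existing files: 302.081 for deprotonated mnm5s2U, 456.1 for the heavier product, and 608.106 for the dinucleotide with the adjacent uridine.

2. Allow about 0.2 on either side of 456.1 and look from injection through the column wash. Switch to a tight tolerance only after measuring the peak's mass. A glycerol phosphate ester (+154.003) is one possibility, but it is untested and should not dictate your search.

3. Reinject for MS/MS and look for fragments of the modified base. Check the isotope pattern too, and run the enzymes without tRNA to show that they do not supply the peak.

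4. Work out picomoles separately for each form, as its area divided by its own area per picomole, and total them. Your authentic standard gives that slope for the free nucleoside alone. If you apply it to all three, describe the result as semiquantitative.

5. Spend the remaining RNA on lighter, heavier, shorter and longer digestions. The proportions may move, but a trustworthy total should not. If you can obtain an oligonucleotide containing mnm5s2U, digest a known amount alongside.

6. Let the outcome determine your thesis wording. With negligible additional forms, report the conventional value. With substantial ones that you cannot calibrate, state a lower bound, claim detection only, or validate an alternative digestion.

Little is known about how much of this product forms, and the evidence comes from a single laboratory. Rely on your own controls, and do not adjust by an assumed percentage.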